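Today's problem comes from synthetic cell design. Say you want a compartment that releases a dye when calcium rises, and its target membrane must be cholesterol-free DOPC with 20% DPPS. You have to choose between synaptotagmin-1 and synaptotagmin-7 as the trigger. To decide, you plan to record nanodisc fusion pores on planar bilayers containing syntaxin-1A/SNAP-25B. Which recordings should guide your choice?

Such traces usually come from membranes painted out of decane, and DPPS does not dissolve in it. We know that from laboratory practice, without formal solubility figures. Swap in DOPS and both triggers work, which misleads you: in your membrane, DPPS largely prevents calcium-dependent pore stabilization by synaptotagmin-1, while synaptotagmin-7 still works. So keep DPPS. Mix an aqueous lipid suspension with t-SNARE liposomes, vacuum-dry it over the aperture for an hour, rehydrate, unplug and reseal with plain decane. Make DOPS controls identically, and choose from the DPPS recordings, expecting to pick synaptotagmin-7.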